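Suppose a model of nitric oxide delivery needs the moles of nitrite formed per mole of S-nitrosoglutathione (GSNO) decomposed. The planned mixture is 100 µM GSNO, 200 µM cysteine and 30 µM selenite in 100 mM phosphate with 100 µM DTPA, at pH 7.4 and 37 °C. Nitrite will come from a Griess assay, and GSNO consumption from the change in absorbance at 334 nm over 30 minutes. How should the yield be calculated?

The yield is Y = N/(G₀f), where N is nitrite above the controls, G₀ is the initial GSNO concentration and f is the fraction decomposed. Any underestimate of f therefore inflates Y.

Define A = A334 − A500. Absorbances add, so with negligible dilution,

A(t) = A_start[1 − f(t)] + P(t),

where P is the secondary products' absorbance at 334 nm minus their absorbance at 500 nm. They absorb across roughly 250–600 nm, but unequally at these two wavelengths, so P does not vanish. Rearranging gives

[A_start − A(t)]/A_start = f(t) − P(t)/A_start.

The apparent fraction thus falls short by P/A_start. With cysteine and about 10 µM or more selenite, P grows enough to turn the falling trace upward. The planned endpoint would understate consumption and overstate yield.

The apparent fraction is greatest at the minimum. Assuming that P is zero or positive there, as it is during the rise,

f(t_min) ≥ (A_start − A_min)/A_start.

We cannot claim equality, since products may already be present. Taking P from a GSNO-free blank would require a further assumption, that GSNO leaves product formation unchanged, which may be false.

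The practical solution is to use 0.5–3 µM selenite, where extent remains readable although the reaction is slower. Record GSNO alone in a 1 cm cuvette, introduce selenite and then cysteine, and gather spectra every 30 seconds for half an hour. Run controls lacking selenite and lacking GSNO. Verify loss of the 334 nm band, take f as (A_start − A_min)/A_start, and measure N in a parallel sample at the matching time. Nitrite recovery may be only about 70%, so a shortfall does not itself show that GSNO remains.

Give the model the low-selenite yield for that dose only. For 30 µM, report decomposition at the minimum as a lower bound with its time, and enter the yield from nitrite at that time as an upper bound.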